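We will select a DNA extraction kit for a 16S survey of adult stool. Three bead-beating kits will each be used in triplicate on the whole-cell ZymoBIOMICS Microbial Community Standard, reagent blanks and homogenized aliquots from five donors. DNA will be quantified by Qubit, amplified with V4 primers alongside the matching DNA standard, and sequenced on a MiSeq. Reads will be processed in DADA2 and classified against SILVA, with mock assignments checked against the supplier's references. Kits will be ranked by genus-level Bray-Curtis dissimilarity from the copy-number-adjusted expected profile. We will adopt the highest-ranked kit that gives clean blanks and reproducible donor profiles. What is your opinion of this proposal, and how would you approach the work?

A whole-cell standard containing both tough and fragile bacteria is a reasonable test of lysis, a major source of differences between kits. Several possible distortions are already covered. Copy-number adjustment handles unequal numbers of ribosomal operons, the supplier's references should resolve awkward V4 assignments such as Salmonella, and blanks expose reagent contamination. The standard lacks stool inhibitors and most dominant gut anaerobes, but the donor aliquots should reveal gross failures on real material, even though they cannot establish accuracy.

The ranking is more vulnerable. Each observed profile has passed through extraction, PCR and sequencing, whereas the expected profile has passed through none of them. Amplification bias might seem to cancel because every kit shares the same PCR, but a shared shift can change which profile lies closest to a fixed target. If amplification under-represents the Gram-negative members, for example, a kit that lyses Gram-positive cells poorly could restore the expected proportions and beat a kit that extracts everything evenly. That accidental compensation would be unlikely to carry over to stool, where the organisms differ.

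The matching DNA standard measures this downstream bias, but as described it does not enter the score. If it comes out close to its specification, the ranking will barely be affected. If its deviation is comparable to the gaps between kits, which is plausible for three bead-beating methods, the wrong kit could win.

The proposal should go ahead with one change that needs no extra sequencing. For each genus, calculate the observed-to-expected ratio in the DNA standard, multiply the expected whole-cell proportion by that ratio, and rescale the profile to sum to one. Rank the kits against this corrected target, keeping the blank and donor criteria. It is fairly certain that this isolates extraction performance better, although whether it changes the winner cannot be known beforehand.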